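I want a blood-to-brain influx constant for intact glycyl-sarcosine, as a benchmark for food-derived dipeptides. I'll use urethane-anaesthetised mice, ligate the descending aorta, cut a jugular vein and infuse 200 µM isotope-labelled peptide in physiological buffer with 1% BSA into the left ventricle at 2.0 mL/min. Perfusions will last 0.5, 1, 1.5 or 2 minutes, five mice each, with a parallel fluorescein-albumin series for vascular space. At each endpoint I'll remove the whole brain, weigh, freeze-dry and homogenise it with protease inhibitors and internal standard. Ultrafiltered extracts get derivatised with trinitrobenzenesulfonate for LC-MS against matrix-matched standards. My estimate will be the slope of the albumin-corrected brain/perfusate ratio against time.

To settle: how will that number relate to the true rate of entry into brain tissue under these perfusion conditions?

The slope should be a reasonable estimate of the unidirectional influx constant for intact glycyl-sarcosine at 200 µM, averaged over the brain. Peptide stuck to capillary walls would count as uptake in a homogenate, but to inflate the slope it would have to keep accumulating throughout the two minutes. A small, very hydrophilic dipeptide has little tendency to adsorb, and weak binding should equilibrate within seconds at constant perfusate concentration, raising only the intercept. Albumin corrects for vascular contents, the short perfusions limit backflux, and LC-MS distinguishes this hydrolysis-resistant peptide from its fragments. Fit the linear time course with a free intercept and report the slope in µL/g/min.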